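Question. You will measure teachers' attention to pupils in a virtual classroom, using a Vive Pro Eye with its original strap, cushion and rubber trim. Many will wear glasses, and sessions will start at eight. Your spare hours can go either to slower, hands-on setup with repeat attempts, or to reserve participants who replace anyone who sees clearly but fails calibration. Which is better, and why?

Model answer. Replacement assumes that failure belongs to the person. Yet when apparatus is fitted over personal equipment, the act of fitting can create the fault, and each replacement meets the same risk.

Here, glasses can turn the rubber light-blocking flaps up against the lenses, hiding the infrared illuminators even when the teacher sees clearly. Along with morning fog, this probably causes avoidable failures. Using reserves would then discard usable teachers and underrepresent glasses wearers.

Spend the hours on setup. Warm the headset until the optics stay clear when worn, fold the flaps down while lowering it over the glasses, and check that they remain down. On failure, remove, inspect and refit. Wearers generally calibrate after this, but less accurate and precise data persist, so size the region around each pupil from a pilot that includes them.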